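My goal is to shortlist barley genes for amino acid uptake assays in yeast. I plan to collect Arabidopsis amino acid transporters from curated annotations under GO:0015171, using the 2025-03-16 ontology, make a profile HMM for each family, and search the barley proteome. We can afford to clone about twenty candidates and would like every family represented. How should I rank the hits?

Fix the reference set before ranking anything. As planned, it will contain the ion channel AtGLR3.3, and a profile for its family could spend your cloning slots on barley glutamate receptor-like channels.

The immediate cause is known. A faulty is_a link, dating from 2023, places glutamate-gated channels (GO:0004970) beneath amino acid transporters, and evidence filters don't test links. Perhaps the molecule that opens the channel was mistaken for its cargo, but that is only my guess about how the link arose. The answer wouldn't change your procedure.

Remove GO:0004970 and its whole subtree from the permitted terms, and check that each other contributing term describes an amino acid crossing a membrane. Select Arabidopsis proteins by their direct annotations, because propagated tables may preserve the error. Retain those with separate, valid support. Then lay the set out by family and domain and investigate unexpected members, without rejecting a family just for being small.

Build profiles from the families that pass, rank hits by bit score within each, and clone the best from each family.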